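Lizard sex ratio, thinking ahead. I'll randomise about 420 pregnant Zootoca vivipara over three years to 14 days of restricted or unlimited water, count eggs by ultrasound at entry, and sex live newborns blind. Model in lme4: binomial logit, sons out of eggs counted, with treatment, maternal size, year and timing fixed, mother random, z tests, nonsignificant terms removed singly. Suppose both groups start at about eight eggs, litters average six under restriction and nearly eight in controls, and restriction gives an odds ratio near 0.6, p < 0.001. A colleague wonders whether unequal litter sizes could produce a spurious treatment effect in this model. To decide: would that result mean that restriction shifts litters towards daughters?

No. Sons out of eggs counted measures the chance that an egg becomes a live son, which combines survival with sex. With an even sex ratio in both groups, controls would produce about four sons from eight eggs, giving odds of 1. Restricted mothers would produce three from eight, giving odds of 3/5. That is an odds ratio of 0.6 from losses falling equally on both sexes.

Unequal litter sizes are not themselves a problem for the test. The binomial model accounts for each denominator, the mother effect allows for extra variation between litters, and 420 mothers is ample for z tests. The effect would be real, but it would mean fewer live sons per egg, and daughters could show the same drop.

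I'll model sons out of sexed live newborns to test sex ratio at birth, and live newborns out of eggs counted to test survival. The supposed figures point to restriction costing about a quarter of the litter, with no evidence of a shift towards daughters.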